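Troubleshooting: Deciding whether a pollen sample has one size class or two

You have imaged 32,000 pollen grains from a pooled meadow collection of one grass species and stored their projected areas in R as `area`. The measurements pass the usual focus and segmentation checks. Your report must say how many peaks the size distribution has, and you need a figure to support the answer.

The usual first move is to run `vioplot(area)`, see one bulge and write "unimodal". Yet that function's defaults can give the same outline for two equal classes about 2.5 within-class standard deviations (SD) apart. Excess smoothing is the likely reason. A huge sample is no safeguard, and neither is a textbook bandwidth calculation, because implementations differ.

First, test the numbers themselves with `diptest::dip.test(area)`. Take a small p-value as evidence against a single mode even if the violin disagrees. Use full-precision areas, as coarse rounding can upset the test.

Second, get another picture from `DataVisualizations::MDplot`. If it is unavailable, set r to the 20th percentile of pairwise distances between areas. At positions across the observed range, count the values within r and plot count/(2nr), where n is the number of grains. This estimate can overstate small bumps, so compare it with `geom_violin` or a histogram with narrow bins.

Third, add a normal curve whose centre is the median and whose SD is IQR/1.349. A plateau or shoulders relative to it suggests a mixture but is not proof.

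Fourth, verify what you see using quantiles, the minimum and maximum, and D'Agostino's skewness test. Density displays can play down asymmetry or draw features the data lack.

Fifth, measure your sensitivity. Generate 32,000 values from a single group and from pairs of groups 2 to 3 SD apart. Use the same plots, and repeat the test about 100 times per setting. The 2.5 SD guide is approximate and depends on software version, and unequal classes are likely to need more separation.

Finally, state which test and plotting function you used. If everything is negative, report "no evidence of multimodality" alongside the separation you could detect. Two kinds of pollen could still be present, because equal Gaussian classes closer than 2 SD have only one mode.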